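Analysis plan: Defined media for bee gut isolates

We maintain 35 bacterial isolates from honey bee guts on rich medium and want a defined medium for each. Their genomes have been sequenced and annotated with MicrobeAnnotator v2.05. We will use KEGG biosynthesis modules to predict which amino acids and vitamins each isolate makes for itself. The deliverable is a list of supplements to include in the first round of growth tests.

KO assignments arise from scoring proteins against KOfam profiles, most of which carry a minimum bit score. Profiles with very few source sequences have none, and our annotator admits all matches to them. A spurious match could close a pathway gap and lead us to omit an essential nutrient.

We will therefore first exclude all KOs lacking a numeric threshold in our release's metadata. A hit will return only if it reaches the lowest score among that profile's source sequences. Where rescoring is impossible, the module will be recorded as unassessed and its product supplied.

Other hits must meet their thresholds. For proteins left unannotated, we will examine unfiltered hits with e-values of 1e-5 or less and at least half the threshold score, assigning a KO only when no qualifying hit disagrees. Completeness will then be recalculated from each protein's accepted hit with the lowest e-value.

Because these predictions are computational and may mistake the substrate, any supplement decision that changes will prompt a review of alignments, domains, and gene context. Growth without the nutrient will be the final test.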